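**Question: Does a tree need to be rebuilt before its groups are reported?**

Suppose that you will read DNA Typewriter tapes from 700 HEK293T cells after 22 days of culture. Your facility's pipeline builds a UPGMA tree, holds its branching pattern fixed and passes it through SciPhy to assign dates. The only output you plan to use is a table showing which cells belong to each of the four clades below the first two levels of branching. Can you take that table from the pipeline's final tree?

Yes, you can. This kind of pipeline causes trouble when its dates feed a growth estimate. In HEK293T DNA Typewriter recordings, re-dating a fixed UPGMA topology with SciPhy more than doubles the rate inferred under constant growth. That inflation enters through the branching times.

Your table uses no times. A clade is the set of cells descending from a node, and moving that node earlier or later leaves its descendants unchanged. With the topology held fixed, the memberships are identical before and after dating, whatever makes the dates go wrong.

Proceed in the ordinary way.

1. Apply your normal quality filters to the cells and tapes, and keep a list of the cell identifiers that pass.

2. Build the UPGMA tree from order-aware distances, so that the comparison between cells respects the sequence in which edits were written.

3. Let the pipeline finish as usual. The dating stage is harmless for your purpose, although you could omit it to save computing time and obtain the same table.

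4. Start at the root and follow its two daughter branches to their next splits. Take the four resulting subtrees as your groups, as you planned.

5. List the tips of each subtree, and confirm that every retained cell appears exactly once.

6. Describe the groups in your methods as UPGMA clades, and state the distance measure. They carry the usual uncertainty of a clustering tree, and the dating stage neither adds support to them nor takes any away.

There is no need to rescale branches, estimate a sampling fraction or compare an implied population with a cell count, because none of those operations affects membership. Nor does the growth problem give you a reason to spend weeks on joint inference. Export the four clades from the existing pipeline and report the table.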